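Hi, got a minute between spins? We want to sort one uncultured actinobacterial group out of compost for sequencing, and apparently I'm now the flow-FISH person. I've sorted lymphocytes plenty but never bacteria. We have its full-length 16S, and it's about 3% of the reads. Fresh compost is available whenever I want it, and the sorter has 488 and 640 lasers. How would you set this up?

I'd use HCR-FISH on ethanol-fixed cells, since formaldehyde hampers both Gram-positive permeabilization and sequencing. Design two specific 16S probes, check them in SILVA TestProbe, and use Alexa 647 to minimize compost autofluorescence.

Detach cells from fresh compost with pyrophosphate and gentle sonication, clean over Nycodenz, and fix in 50% ethanol. Try lysozyme at 10 mg/mL for 30 minutes at 37 °C, then titrate formamide by microscopy. If signal stays weak and your group's relatives make mycolic acids, which shield peptidoglycan, try mycolate esterases before lysozyme. This mycobacterial treatment may not transfer, so check brightness and cell loss against lysozyme alone. Filter at 35 µm, checking that you aren't losing filamentous targets.

Counterstain with SYBR Green, trigger on its fluorescence, and use log scatter. Gate double positives against a nonsense probe, enrich, then re-sort for purity.

Aim for 100,000 cells for a low-input library, or a few hundred for whole-genome amplification. Collect a sheath blank, and confirm enrichment by 16S before shotgun sequencing.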